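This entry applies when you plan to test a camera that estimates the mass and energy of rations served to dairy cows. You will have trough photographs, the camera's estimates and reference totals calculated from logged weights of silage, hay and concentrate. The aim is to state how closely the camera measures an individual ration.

Immediate scoring can mistake logging errors for camera imprecision. In Nutrition5k, a human-food benchmark, rare overstated weights widen mass and energy agreement limits up to tenfold. Whether feed logs suffer similarly needs checking.

1. With predictions hidden, flag impossible totals, unusual component weights and mismatched sums, because each component feeds the reference.
2. Correct gross errors from photographs and recompute totals, because variance squares each miss and a few can dominate.
3. Score identical predictions against both versions to isolate the labels' effect.
4. Record both results and the edit count for comparability, and judge the camera on the corrected references.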